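How silent is a silenced control? Immunologists mutate HLA-A2, a protein that displays peptides to T cells, hoping to make it unrecognisable. One published mutant can still activate them, probably because such sensitive cells need only a partly working target. Any remnant of activity can matter when something magnifies it.

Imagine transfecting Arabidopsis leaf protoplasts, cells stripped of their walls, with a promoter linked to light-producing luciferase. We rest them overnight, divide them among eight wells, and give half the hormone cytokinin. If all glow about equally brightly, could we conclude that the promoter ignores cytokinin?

That assumes the untreated state is quiet, when even a trickle of activity can leave a large deposit. Like the mutant protein, the unstimulated promoter may still work a little, though here time would do the magnifying. Stockpiled luciferase could drown out new synthesis, and a responsive promoter would be dismissed.

In protoplasts from suspension cultures, overnight resting conceals most induction, probably in this way, while the cells' own genes remain responsive. Leaf cells need their own check. Repeat with luciferin, the enzyme's substrate, added about 6 hours after transfection and hormone an hour later, alongside 4-hour, 8-hour and overnight rests. If masking is responsible, shorter rests should separate treated and untreated wells more clearly.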